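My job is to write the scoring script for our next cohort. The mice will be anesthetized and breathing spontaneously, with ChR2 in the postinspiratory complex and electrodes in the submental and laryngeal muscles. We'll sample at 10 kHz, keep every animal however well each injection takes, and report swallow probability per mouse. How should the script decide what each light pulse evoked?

Keeping every animal means that in some I'll be driving only a fraction of the input to a sequencing circuit. My instinct is to expect less output from less input. Yet enough drive to move the muscles may be too little to organize them, so failure could look quite busy.

Here the sequencer is the swallow pattern generator, and incomplete engagement possibly explains something I couldn't have deduced. With sparse, lopsided expression, the submental channel needn't go quiet. Both channels can burst, larynx peaking first, for only as long as the light lasts. Calling that a swallow would inflate my probabilities, and calling it laryngeal activation would bury it.

The pattern is provisional, but I'll give it its own label. I need water swallows from each mouse to test the rules, and five pulse lengths spanning 40 to 200 ms. "Swallow" will mean that the submental peak leads, activity outlasts short pulses, and duration is flat against pulse length. "Atypical mixed" will mean clear bursts on both channels, reversed peaks, and duration rising with the pulse. Mainly laryngeal activity that tracks the pulse will be "laryngeal activation", and silence will be "no response". Ambiguous trials get flagged.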